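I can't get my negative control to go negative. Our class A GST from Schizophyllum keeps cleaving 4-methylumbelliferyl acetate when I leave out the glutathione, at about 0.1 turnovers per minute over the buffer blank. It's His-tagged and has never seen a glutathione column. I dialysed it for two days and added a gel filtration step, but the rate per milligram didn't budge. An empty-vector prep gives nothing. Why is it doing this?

Most likely this is your enzyme's own activity. Fungal class A GSTs can slowly cleave methylumbelliferyl acetate without glutathione, and 0.1 per minute is a typical rate. Constant specific activity through dialysis and gel filtration argues against leftover glutathione, and the empty-vector result makes a host esterase unlikely. I would stop purifying and use enzyme-free wells as the negative control.

To confirm it, follow the reaction for a couple of hours with about 2 µM enzyme. Steady release of several equivalents means catalysis, whereas a burst that levels off suggests acetylation of exposed lysines, tyrosines or cysteines. Intact mass spectrometry would show this as additions of 42 Da, and running it on untreated protein would reveal any disulfide-linked glutathione at 305 Da extra.

Then add S-hexylglutathione or glutathione sulfonate. If the rate falls, the active site is probably involved, which you can confirm with an active-site mutant. If it survives, the ester may be reacting in another pocket or at surface histidines, so compare an unrelated His-tagged protein or cleave off the tag. Boiling is a poor test because it disrupts both pockets and surface.

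Fit kcat and Km over 10 to 800 µM ester with and without 5 mM glutathione, giving each condition its own blank because glutathione itself cleaves the ester. Don't subtract one enzyme rate from the other, since glutathione accelerates some isoforms and suppresses others, probably because the two binding sites overlap. Report the glutathione-independent activity separately. You can also use its inhibition to measure ligand binding.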